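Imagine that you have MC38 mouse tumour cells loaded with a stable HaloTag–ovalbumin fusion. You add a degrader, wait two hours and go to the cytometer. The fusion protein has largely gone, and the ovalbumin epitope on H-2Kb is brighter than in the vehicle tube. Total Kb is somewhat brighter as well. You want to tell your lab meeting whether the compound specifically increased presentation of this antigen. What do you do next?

Stain for H-2Db, and repeat degrader and vehicle on parental cells and cells with untagged ovalbumin. Those are your specificity tests. Don't insist that total Kb hold still.

Why not? Surely one epitope among thousands can't matter? Well, Kb without a suitable peptide is poorly exported and unstable, and the cell appears to run short of such peptides. You have just released a strong binder from protein that took hours to build up. That can mean more Kb on the surface.

So if Db stays flat and Kb rises only with degradable ovalbumin, you have support for increased peptide supply. If parental cells respond too, your drug is doing something independent of antigen.

Now, resist dividing by Kb, because you'd divide away part of your effect. Subtract stained parental background from the epitope signal, take 100 × (1 − untreated/treated) as the degrader-dependent percentage, and show totals separately. Follow it from thirty minutes to a day, because the response can fade.

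Remember that this explanation is inferred from one macrophage line. Your controls must make the case in MC38.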